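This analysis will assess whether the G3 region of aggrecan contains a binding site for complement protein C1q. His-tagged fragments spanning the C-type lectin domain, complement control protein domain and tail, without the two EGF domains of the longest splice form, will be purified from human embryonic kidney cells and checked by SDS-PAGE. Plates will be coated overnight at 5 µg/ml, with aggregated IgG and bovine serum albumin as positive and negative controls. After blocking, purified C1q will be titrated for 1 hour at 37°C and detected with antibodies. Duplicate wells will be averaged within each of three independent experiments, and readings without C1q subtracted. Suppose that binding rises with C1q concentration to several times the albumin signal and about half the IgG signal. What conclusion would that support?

The albumin control accounts for general sticking of C1q to a blocked well, and the wells without C1q account for antibody binding to the coating. A concentration-dependent signal well above both therefore indicates C1q binding to the fragment preparation.

One concern is that omitting the EGF domains exposes a surface they normally cover. However, these domains are alternatively spliced, and aggrecan lacking both is a common natural form. Masking could at most restrict the finding to certain isoforms, and nothing here suggests that it occurs.

Another is that C1q recognises misfolded protein or a contaminant. Secretion from human cells favours correct disulfide formation and glycosylation, and a clean gel makes a contaminant an unlikely source of so substantial a signal. Adsorption does cluster the fragments, which favours multivalent C1q binding, but that affects apparent strength more than the existence of a site.

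The result would support the conclusion that aggrecan G3 contains a C1q binding site within the lectin, complement control protein and tail region, and that the EGF domains are not required. Half the IgG signal does not mean half the affinity, and complement activation would need a separate test, such as C4b deposition from serum.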